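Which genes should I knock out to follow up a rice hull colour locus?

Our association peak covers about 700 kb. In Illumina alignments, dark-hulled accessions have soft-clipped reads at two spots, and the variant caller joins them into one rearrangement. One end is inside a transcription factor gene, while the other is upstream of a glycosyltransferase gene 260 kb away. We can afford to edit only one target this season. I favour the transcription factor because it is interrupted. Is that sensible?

First establish that it is interrupted. If dark accessions contain sequence the reference lacks, their reads may align to a short lookalike repeat inside a perfectly normal gene. The resulting clipping is precise and tracks colour, so you could spend the season on the wrong target.

List all clipping sites under the peak, including mate and split-read destinations, and search both portions of the reads for repeats and unplaced sequence. Then run long-range PCR across every site in homozygous dark and pale lines, using clean flanks and generous extension times. Sequence the products with long reads. If the transcription factor matches the reference in dark lines, your reason for preferring it is gone.

Next, polish the recovered allele with your Illumina data, add it to the reference at its verified position, and remap the panel. Both clusters should disappear. Leftover clipping suggests a misassembly or an additional variant.

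Check that the new genotype absorbs the association, then prioritise genes at the confirmed site, using hull expression as a guide. The caller may be right, but checking costs far less than editing.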